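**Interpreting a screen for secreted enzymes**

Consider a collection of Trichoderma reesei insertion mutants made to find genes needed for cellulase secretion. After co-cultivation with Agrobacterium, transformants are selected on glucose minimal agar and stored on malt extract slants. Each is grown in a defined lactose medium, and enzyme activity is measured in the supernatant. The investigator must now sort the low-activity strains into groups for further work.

Enzyme yield depends on growth, so sort first by nutritional requirement. Recovery on minimal agar does not prove that a strain can grow there alone. Neighbouring bacteria and untransformed hyphae may supply what it lacks, although this mechanism is unconfirmed. Such a mutant survives on malt extract, starves in the assay, and almost always scores. If one strain in a hundred is a hit, these mutants are enriched about a hundredfold.

Purify each hit from a single spore on rich agar and check that no bacteria remain. Spot equal numbers of washed spores separately on malt extract, antibiotic-free glucose minimal and lactose media. Compare diameter and density with the parent after a week.

Good growth only on malt extract suggests auxotrophy, weak growth throughout suggests a general defect, and failure only on lactose suggests a utilization defect. Test candidate auxotrophs with pools of amino acids, vitamins or nucleobases, followed by individual compounds. Finally, measure biomass and activity in assay medium with and without the supplement. Recovery of both argues against a specific secretion defect.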